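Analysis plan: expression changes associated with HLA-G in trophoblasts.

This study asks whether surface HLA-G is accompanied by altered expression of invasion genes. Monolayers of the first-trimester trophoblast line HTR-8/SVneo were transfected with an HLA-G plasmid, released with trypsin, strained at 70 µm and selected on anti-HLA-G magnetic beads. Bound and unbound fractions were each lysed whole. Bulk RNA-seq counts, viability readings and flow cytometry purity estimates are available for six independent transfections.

These counts arise from the pooled RNA of everything in each magnetic fraction, so their meaning depends on what entered the column. When the input is digested first-trimester villi, multinucleated syncytiotrophoblast fragments with weak HLA-G staining are retained too, and must be identified microscopically and removed by size before lysis. Here the input is a line that grows as mononucleated cells, with no villous syncytium to shed fragments. The whole-fraction libraries will therefore be analyzed in the standard way.

We will check library depth, mapping rate and viability, and confirm HLA-G enrichment against the flow measurements. Genes with very low counts will be dropped. After normalizing for library size, we will fit a negative binomial model with terms for transfection batch and fraction. We will report bound versus unbound log2 fold changes at a false discovery rate of 5%.

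Because selection also enriches for plasmid uptake, differences will be described as associations. No sample will be excluded or adjusted on the basis of syncytial markers.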